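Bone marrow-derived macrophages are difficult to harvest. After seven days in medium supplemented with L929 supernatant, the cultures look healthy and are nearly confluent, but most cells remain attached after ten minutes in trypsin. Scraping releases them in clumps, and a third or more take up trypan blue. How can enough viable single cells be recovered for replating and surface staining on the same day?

Use cold EDTA on non-tissue-culture-treated Petri dishes, because macrophages resist trypsin and grip treated plastic tightly.

1. Rinse twice with calcium- and magnesium-free PBS.
2. Add ice-cold PBS with 5 mM EDTA and chill for 15 to 20 minutes.
3. Pipette firmly across the surface, repeating the incubation if necessary.
4. Collect into cold complete medium in polypropylene, spin at 300 g for five minutes, and filter through 70 µm mesh.
5. Stain with Fc block and a viability dye, and allow replated cells two to four hours to attach.

For cultures already on treated plastic, use Accutase for 15 to 30 minutes at 37°C, finishing gently with a cell lifter. Check your markers against EDTA-lifted cells, since Accutase can reduce some, including F4/80. Aim for about 90% viability.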